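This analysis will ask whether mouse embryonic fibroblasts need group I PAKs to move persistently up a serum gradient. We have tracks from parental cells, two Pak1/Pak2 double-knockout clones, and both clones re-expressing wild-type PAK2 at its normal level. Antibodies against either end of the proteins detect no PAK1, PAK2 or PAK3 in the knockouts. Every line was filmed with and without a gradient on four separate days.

The knockout cells contain no detectable group I PAK protein, including truncated forms. That matters because trouble arises when catalytically inactive PAK stays in the cell, as with kinase inhibitors or kinase-dead constructs. In fibroblasts, it appears to collect as a scaffold and overstimulate PI3K. Reports are mixed, so anyone using those tools should check phospho-AKT and cortactin rings or spreading, then try PI3K co-inhibition. Here there is no PAK to collect, and we will use the ordinary knockout and add-back comparison.

We will trim tracks to equal durations and divide net displacement by path length. For each line and day, we will subtract mean persistence without the gradient from mean persistence with it. We will compare these responses across lines, treating day as a block, and report differences with confidence intervals. Speed and gradient alignment will be analysed separately.

A reduced response in both clones that recovers with PAK2 will support a requirement for group I PAK protein. That conclusion will not distinguish its catalytic role from its binding roles.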